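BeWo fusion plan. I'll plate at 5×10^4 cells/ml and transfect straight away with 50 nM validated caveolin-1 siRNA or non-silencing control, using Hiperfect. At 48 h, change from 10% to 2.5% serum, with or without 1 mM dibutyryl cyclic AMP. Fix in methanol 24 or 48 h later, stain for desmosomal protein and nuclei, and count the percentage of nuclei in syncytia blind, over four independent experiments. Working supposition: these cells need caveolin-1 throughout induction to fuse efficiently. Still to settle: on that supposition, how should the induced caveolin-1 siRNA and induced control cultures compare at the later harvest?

The induced caveolin-1 siRNA cultures should have a clearly lower percentage of nuclei in syncytia than the induced controls at the later harvest, with fusion reduced but probably not abolished.

That harvest falls 96 h after a single transfection, so could caveolin-1 recover in time to erase the difference? It is unlikely to. Effective siRNA knockdown typically lasts roughly four to seven days and fades mainly through cell division, which low serum and cyclic AMP will slow from 48 h. Fusion also accumulates over the whole induction, so some late recovery would leave little time to catch up. The single transfection should suffice, and I'll keep both harvests as planned.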